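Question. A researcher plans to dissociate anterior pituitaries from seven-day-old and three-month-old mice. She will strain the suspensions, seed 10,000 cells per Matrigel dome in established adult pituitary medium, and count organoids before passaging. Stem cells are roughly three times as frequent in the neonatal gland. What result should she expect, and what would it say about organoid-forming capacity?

Model answer. Cells of different origins will face conditions developed for just one of them. Performance then reflects distance from each group's optimum as well as ability. Fuels for protein synthesis in yeast extract behave similarly: a sugar-based fuel loses in desalted extract but can win in crude extract, probably because it depends on small molecules that desalting removes.

Here the inherited condition is the medium. The direction of its effect has to be known from experiment: it suppresses neonatal outgrowth, perhaps by oversupplying factors that these cells already make. She should expect little clear difference, and could wrongly infer similar capacity.

She should split at least three preparations per age between complete medium and a reduced medium retaining RSPO1, EGF, p38 inhibitor and cholera toxin. On the limited evidence available, neonatal counts there should be tens of times the adult counts, with adult yield about unchanged. To separate abundance from capacity, she should also divide each count by the number of SOX2-positive stem cells seeded.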